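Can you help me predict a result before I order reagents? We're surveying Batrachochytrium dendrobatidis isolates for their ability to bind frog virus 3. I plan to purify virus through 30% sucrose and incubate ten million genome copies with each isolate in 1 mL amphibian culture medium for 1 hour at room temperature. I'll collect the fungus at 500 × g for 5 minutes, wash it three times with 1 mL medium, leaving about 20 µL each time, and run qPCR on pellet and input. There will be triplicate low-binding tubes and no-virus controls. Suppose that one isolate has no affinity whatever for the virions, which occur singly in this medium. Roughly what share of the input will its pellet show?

A false positive here would require virus to reach the final pellet without binding the fungus. No-virus controls would stay clean in that event, so the possible routes need estimating.

The first is sedimentation of free virus. A virion of this size has a sedimentation coefficient of very roughly a few thousand Svedbergs, and would travel about half a millimetre in five minutes at 500 × g. In a liquid column around two centimetres deep, only a few percent would reach the bottom, and these would be redispersed at each wash. Large clumps could pellet repeatedly, but the virions here occur singly.

The second is retained liquid. Each removal leaves about 2%, so the initial collection and three washes leave 0.02 to the fourth power, or about two copies from ten million. Allowing for sedimentation by raising retention to 5% per spin gives only about 60 copies. Even a false signal of 1% would require 100,000.

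The third is adsorption to the tube. This could exceed the tiny liquid carryover, but low-binding plastic and repeated washing make a substantial share unlikely. Transferring the last suspension to a fresh tube would reduce it further, and a virus-only tube would measure the background.

The nonbinding isolate should therefore show essentially none of the input: roughly 0.00002% to 0.001% from carryover, or a few to a hundred copies in the whole pellet, perhaps with a trace more from surfaces. That is near or below the qPCR detection limit, and the planned separation is adequate.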